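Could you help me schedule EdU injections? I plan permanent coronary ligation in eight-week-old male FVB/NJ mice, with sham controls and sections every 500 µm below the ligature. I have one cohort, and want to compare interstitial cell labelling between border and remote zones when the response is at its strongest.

With a single window, I always ask whether the target is slower than whatever the customary timing was built for. Neurons in thick, cool spinal slices, for instance, can seem resistant to a blocker merely because the exposure was chosen for thin, warm ones. In your model, that trap catches people counting cardiomyocytes, whose DNA synthesis peaks near days 12–15 and reads roughly tenfold lower, or worse, in week one.

Your targets, though, are interstitial cells, and their proliferation is strongest in the first week. The customary timing fits them. Inject 200 µg intraperitoneally daily on days 2–5, harvest on day 7, and score each zone separately, treating mice as your replicates.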